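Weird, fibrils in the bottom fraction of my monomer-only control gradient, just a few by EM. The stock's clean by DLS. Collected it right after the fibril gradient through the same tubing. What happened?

Most likely it's carryover from the tubing. Fibrils stick to plastic and shed into the next run, especially into the bottom fraction if you collect that first, and EM can pick up tiny amounts.

The quickest check is to make grids from the stock and from a protein-free gradient collected straight after a fibril run.

- Fibrils in the blank point to carryover. Replace the tubing and needle, and collect controls first from now on. If you must reuse them, flush with 1 to 2% SDS and then plenty of water, since buffer alone removes fibrils poorly.
- Fibrils in the stock mean there was a trace that DLS missed. Repurify by size exclusion, or spin at 100,000 × g for 30 to 60 minutes and take the upper supernatant just before loading.
- If both are clean, rerun the monomer and collect from the top with a pipette. Fibrils that come back probably formed during handling or the spin, so keep it cold and make grids promptly.

Clean your tweezers and use fresh stain drops for each grid, because those can transfer fibrils too. If that bottom fraction has no detectable protein on a gel, a few fibrils won't affect a bulk measurement, but repeat the control before using it for seeding.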